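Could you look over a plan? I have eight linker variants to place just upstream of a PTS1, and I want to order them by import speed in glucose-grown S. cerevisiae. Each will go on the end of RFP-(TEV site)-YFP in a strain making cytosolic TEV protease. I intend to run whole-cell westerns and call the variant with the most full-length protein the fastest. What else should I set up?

Book the confocal. In this system, fast and slow tags can look equally cleaved on a western while imaging clearly separates them. That rests on one reporter and a blot judged by eye, and the cause is unknown, but you could discard a good linker over it.

RFP location records which event came first. Cutting before import strands RFP in the cytosol, whereas imported RFP stays inside even if cut later.

1. Add known fast and slow tags to your panel.
2. Test each with no protease and with protease driven by pREV1, pRPL18B and pTDH3.
3. Divide peroxisomal by cytosolic RFP brightness. At high protease, a fast tag can score roughly ten times a slow one.
4. Confirm without protease. Express tagged VioE-YFP from pRPL18B with cytosolic VioA and VioB, and measure prodeoxyviolacein by HPLC against matched pex5Δ strains. Better import gives less pigment.

A quantitative western earns a place in the ranking only if it separates your controls in step with imaging. Until then, order the eight linkers by their RFP ratios.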